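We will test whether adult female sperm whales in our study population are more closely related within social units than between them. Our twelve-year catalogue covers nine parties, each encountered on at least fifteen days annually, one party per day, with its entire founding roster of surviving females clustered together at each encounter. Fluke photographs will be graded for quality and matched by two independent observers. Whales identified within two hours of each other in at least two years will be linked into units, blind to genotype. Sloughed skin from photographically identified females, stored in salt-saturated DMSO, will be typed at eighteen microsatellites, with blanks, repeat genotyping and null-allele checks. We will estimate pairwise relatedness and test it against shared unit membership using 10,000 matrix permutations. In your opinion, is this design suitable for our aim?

The first question is whether the association rule would recover real social units. Sperm whale units can travel together temporarily, so linking animals seen within two hours could merge separate units, and a few such links could chain much of a population together. Here, however, only one party is encountered per day, so the window should not bridge different parties. Requiring association in at least two years further protects against an occasional visitor or mistaken match.

The opposite risk is splitting a true unit because its members dive asynchronously or spread out while foraging. That is also unlikely, since all surviving founding females are clustered together at every encounter. With at least fifteen encounter days annually over twelve years, even imperfect fluke photography gives ample opportunity to link them. Assigning membership blind to genotype prevents kinship from shaping the groups being tested.

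Sloughed skin can yield degraded DNA and can drift between neighbouring whales. The stated preservation, blanks, repeat typing and null-allele checks address DNA quality, while eighteen loci should readily reveal duplicate samples that might otherwise pose as close relatives. Because each party is encountered alone, any remaining misattribution would most likely exchange members of the same unit, leaving the comparison largely unchanged. Sampling identified females also limits the chance that calves inflate relatedness within units.

Eighteen microsatellites give noisy estimates for individual pairs, but the aim concerns an average difference across nine parties, for which they should be adequate. Estimating allele frequencies from the same animals can shift relatedness values downward without manufacturing an association with membership. Pairs sharing a whale are not independent, but matrix permutation handles this by shuffling individuals across rows and columns together.

None of these risks survives as a reason to alter the design, although a very weak kinship difference could go undetected. It is suitable for the stated aim with fairly high confidence, and the study should go ahead as planned.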